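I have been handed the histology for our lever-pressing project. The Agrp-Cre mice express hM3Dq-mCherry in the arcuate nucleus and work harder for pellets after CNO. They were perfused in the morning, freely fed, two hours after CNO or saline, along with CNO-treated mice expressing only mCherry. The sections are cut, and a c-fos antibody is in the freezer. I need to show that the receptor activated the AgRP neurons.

Could c-fos miss a real response? That would worry me with a Gs-coupled DREADD, which can phosphorylate CREB in AgRP neurons and drive feeding without detectably inducing c-fos. But our receptor is hM3Dq, which couples to Gq. It depolarizes these cells and induces c-fos, so the antibody we have is the right one.

I will stain as planned, calculate the percentage of mCherry-positive cells with c-fos-positive nuclei in each mouse, and compare the activated group with both controls, treating each mouse as one observation.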